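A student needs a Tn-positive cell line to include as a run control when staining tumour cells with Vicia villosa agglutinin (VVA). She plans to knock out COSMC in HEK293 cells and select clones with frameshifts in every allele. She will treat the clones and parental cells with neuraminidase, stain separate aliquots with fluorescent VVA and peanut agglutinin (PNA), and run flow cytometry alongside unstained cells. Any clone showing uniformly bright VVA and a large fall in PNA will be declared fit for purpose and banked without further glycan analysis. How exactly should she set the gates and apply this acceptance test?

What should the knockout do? COSMC helps the core 1 synthase fold, so losing it should leave many O-glycans at Tn. VVA binding should rise sharply and PNA binding should fall.

Would it matter if some core 1 remained? Not here. She needs cells that reliably bind VVA, to show that a staining run worked, and she measures that property directly. Nothing she concludes depends on truncation being complete.

How should she gate? I would select intact cells on forward and side scatter, singlets on area against height, and live cells with a viability dye. Detector settings should keep the brightest sample on scale and stay fixed for clones, parental cells and unstained tubes. Each line's unstained median is subtracted from its stained medians, and the VVA-positive gate starts at about the 99th percentile of treated, VVA-stained parental cells.

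Could failed neuraminidase mimic PNA loss? Treated parental cells would then be dim too, so they must be PNA-bright for the run to count.

What passes? Reasonable working cutoffs are a single VVA peak well above parental, about 95% of live singlets in the positive gate, and a fall of roughly 80% or more in median PNA. Faint PNA staining throughout is acceptable, while a separate VVA-dim or PNA-bright population suggests a mixed clone and fails.

She can bank passing clones as planned, without further glycan analysis.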